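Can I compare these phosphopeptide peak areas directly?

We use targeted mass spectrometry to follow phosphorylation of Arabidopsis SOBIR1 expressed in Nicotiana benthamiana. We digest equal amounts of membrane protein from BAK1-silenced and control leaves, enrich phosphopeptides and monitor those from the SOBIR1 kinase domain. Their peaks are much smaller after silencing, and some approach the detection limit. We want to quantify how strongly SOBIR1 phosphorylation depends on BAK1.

Measure phosphorylation per unit of SOBIR1, and add a dominant-negative BAK1 comparison in unsilenced plants. Silencing BAK1 homologues reduces SOBIR1 protein, although inactivating SOBIR1's own kinase increases it. Equal membrane protein therefore need not contain equal receptor, and your peaks could shrink with no change in the fraction phosphorylated. Normalisation cannot rescue peaks lost in noise.

1. Collect silenced and control tissue before collapse, roughly 40 hours after infiltration with P19. Immunoprecipitate SOBIR1 from equal total protein and quantify several of its peptides that are not subject to modification. A decline means your original comparison is confounded.
2. Infiltrate unsilenced plants with SOBIR1 alongside a neutral construct, wild-type BAK1, BAK1 D416N or BAK1 C408Y. Leave BAK1 untagged. Both variants compete with the endogenous protein, but D416N lacks kinase activity while C408Y keeps most of it. Begin with each construct at OD600 0.5 and P19 at 1.
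3. Digest the immunoprecipitated receptor and reserve a fixed portion before enrichment. Divide each phosphopeptide area by the summed SOBIR1 reference peptide areas in that portion, then scale the neutral control to 100%. This is a relative measure, equivalent to dividing Pro-Q Diamond by Sypro Ruby intensity on a gel. Run kinase-dead SOBIR1 as a baseline.
4. Check that the reference peptides show similar receptor levels across treatments, and change the inoculum if they do not. Score cell death in parallel. Lower ratios and less death than with wild-type BAK1 support a role in signalling.
5. Test the same variants against Cf-4 with Avr4 to extend the finding to a ligand-triggered response.

Even site-level data will not identify which kinase added the phosphate. Nor is it established that BAK1 stabilises SOBIR1. Stunted, silenced plants may just express transgenes badly, which you can check using SOBIR1 transcripts and an unrelated membrane protein.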